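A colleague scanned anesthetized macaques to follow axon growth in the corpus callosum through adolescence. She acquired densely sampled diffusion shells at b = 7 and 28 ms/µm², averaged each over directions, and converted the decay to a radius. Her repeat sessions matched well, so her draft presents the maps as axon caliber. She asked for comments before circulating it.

Matching sessions would also reproduce any bias. Extract a second radius from the spherical variance (SV), the normalized second-order harmonic norm. Use r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) with your existing cylinder coefficients κ, replacing y = √b·mean with b^(3/2)·SV/(2bD∥ − 3), where D∥ is axonal parallel diffusivity. In coherent, high-SNR segments, purely axonal signal must give matching radii. If an offset survives plausible D∥ values, report both as effective MR radii. Neither is guaranteed free of glia: SV cancels somas, but glial processes can inflate both, usually the mean-based radius more.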